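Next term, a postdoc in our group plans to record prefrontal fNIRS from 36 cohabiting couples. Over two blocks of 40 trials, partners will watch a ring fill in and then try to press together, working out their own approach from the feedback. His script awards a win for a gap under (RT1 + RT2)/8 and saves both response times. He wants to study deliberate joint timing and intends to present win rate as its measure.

The main weakness is the outcome measure. Couples free to choose commonly press as soon as they can, and doing so wins a little more often than it loses. Intentional delay does even better, with a wider margin but not necessarily a smaller gap. A high win rate would not show the joint timing he wants.

His priority should be a pilot of the existing script, particularly as labs do not all find the same pattern. He should set response time (RT) distributions and raw gaps against wins, then tally racing couples and their success. Scoring racers against racers from other couples will estimate what speed achieves without adjustment to a specific partner. He shouldn't presume that racers are uncoordinated. Their reactions may just be naturally similar, or they may have converged on speed and be tuning it to feedback.

If racing is both common and rewarded, I suggest this revision:

1. Time both presses in seconds from the moment the ring fills.
2. Calculate A = (exp(RT) − 1)/2.5 for any RT short of 1.6 s, and take A = RT for the rest. The constants make the pieces meet almost smoothly and aren't proven best.
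3. Declare a win when |RT1 − RT2| < (A1 + A2)/8, leaving the gap untransformed.
4. Give 5 s of planning at each trial's start and a 6 s timeout, with penalties for jumping the cue or failing to press.
5. Advise couples that fast responding makes the game more difficult, without revealing the formula or where it switches.

He should then repeat the pilot. This design has been run with men in dual fMRI, and couples in fNIRS may respond differently. Its influence on racing, coordination and coherence remains open. It also preserves wide margins for slow couples, whose extra wins shouldn't be called tighter synchrony unless their gaps shrink. His paper should show gaps and RTs together.

If the first pilot shows little racing, or racers mostly lose, he should proceed with his current script and state how often couples raced.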